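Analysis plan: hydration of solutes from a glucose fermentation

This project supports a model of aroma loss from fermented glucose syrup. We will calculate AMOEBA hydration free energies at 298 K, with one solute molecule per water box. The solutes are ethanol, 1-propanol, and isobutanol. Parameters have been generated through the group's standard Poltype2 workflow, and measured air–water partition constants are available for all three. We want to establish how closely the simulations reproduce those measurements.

We will retain the standard parameters, including the customary reduction of hydroxyl oxygen quadrupoles. That reduction causes trouble when it is carried over to glucose and its 1→4-linked oligomers, where weaker hydrogen bonds at many hydroxyls add up to several kcal/mol. Here glucose is only the feedstock. Every simulated solute is a small alcohol with one hydroxyl, the class for which the correction was tuned, so there is no reason to remove it.

For each compound, we will switch off electrostatics in vacuum, then separately switch off electrostatics followed by van der Waals interactions in water. The hydration free energy will be the vacuum result minus the sum of the two aqueous results. Three independent repeats will supply the mean and uncertainty, because bootstrap estimates tend to be too narrow.

Measured constants will be expressed as water-to-air concentration ratios, K, and converted using ΔG = −RT ln K. We will report the signed error for each alcohol. Any large discrepancy will prompt a review of standard states, window overlap, and conformational sampling.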